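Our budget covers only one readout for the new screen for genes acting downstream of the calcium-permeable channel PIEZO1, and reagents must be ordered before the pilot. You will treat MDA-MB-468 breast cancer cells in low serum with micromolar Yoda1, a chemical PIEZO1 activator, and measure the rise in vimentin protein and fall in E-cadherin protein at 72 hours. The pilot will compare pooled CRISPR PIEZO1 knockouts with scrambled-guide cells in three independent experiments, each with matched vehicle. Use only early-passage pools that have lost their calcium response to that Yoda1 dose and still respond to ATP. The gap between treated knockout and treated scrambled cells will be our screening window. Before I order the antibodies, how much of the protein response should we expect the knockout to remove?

It is tempting to say nearly all of it, since the knockouts will have lost their calcium response to Yoda1. But what does that test establish? It shows that calcium entry over seconds to minutes needs PIEZO1, which is the timescale on which Yoda1 is known as a selective activator. It says little about what else the compound does over three days.

Is there room for another action? Yoda1 is hydrophobic, the dose is micromolar, and low serum leaves less albumin to bind it, so more can accumulate in membranes and reach other proteins. Meanwhile, PIEZO1 inactivates and cells adapt to sustained calcium signals. Vimentin and E-cadherin respond to many inputs, and MDA-MB-468 cells readily shift towards a mesenchymal state under growth factor stimulation or stress. Prolonged chemical stress could therefore move both markers without the channel. Matched vehicle would not remove that effect, and it would appear in both treated groups, shrinking the gap.

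Could unedited cells in the pools explain a surviving response instead? They would have to be numerous, and early passage together with the lost calcium signal argues against that. Could the knockouts simply be too unhealthy to signal, creating a false window? Their ATP response makes a general calcium signalling failure unlikely.

What would the remaining problem do to the screen? If vimentin rose fourfold in scrambled cells and 3.4-fold in knockouts, only 0.6 of the three-unit increase, or a fifth, would depend on PIEZO1. Three protein experiments could easily fail to resolve that, and many screening hits would concern the drug's other actions.

I expect the knockout to remove less than half of the protein response, and possibly almost none, though results vary across labs, with PIEZO1 loss often abolishing even Yoda1's slow effects. My confidence is moderate, but the risk of an unusable window is too large for our only readout. Order just pilot quantities of antibody, and commit the screening budget only if the pilot shows a reproducible gap between the treated groups.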